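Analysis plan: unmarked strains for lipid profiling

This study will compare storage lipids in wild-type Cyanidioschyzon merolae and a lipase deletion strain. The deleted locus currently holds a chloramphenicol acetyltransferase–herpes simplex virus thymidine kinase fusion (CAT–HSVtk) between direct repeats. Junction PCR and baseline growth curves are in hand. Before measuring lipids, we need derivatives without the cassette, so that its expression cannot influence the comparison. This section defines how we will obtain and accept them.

Selection will use 5-fluoro-2′-deoxyuridine (5-FdU) in chloramphenicol-free MA medium. We will not default to ganciclovir, because its effectiveness varies among cyanidiophycean genera. It works in Galdieria but leaves CAT–HSVtk Cyanidiococcus dividing, which lets unchanged cells swamp recombinants.

Removal with 5-FdU is applicable to C. merolae, but the reference dose of 10 µg/mL and the timing come from a single Cyanidiococcus background. We will therefore expose both the deletion strain and wild type to 0, 2.5, 5, 10, 20 and 40 µg/mL.

The primary decision falls on day 7. A dose qualifies if most marker-bearing cells are dead while wild type survives. Slower growth alone does not qualify. If that is all any dose achieves, we will test another HSVtk substrate before giving up the marker.

Qualifying cultures will remain in the incubator even if they look lifeless, with outgrowth provisionally expected near day 21.

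Clones will enter lipid profiling only if flanking PCR gives the excision product, cassette-specific PCR is negative and chloramphenicol sensitivity is restored. These criteria exclude survivors that merely carry a mutated kinase.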